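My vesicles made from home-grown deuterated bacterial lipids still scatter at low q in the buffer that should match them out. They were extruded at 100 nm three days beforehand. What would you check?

I'd first measure the match point of this batch, because it is probably not the calculated one. Deuteration of home-grown lipids depends on the carbon source, the medium's D2O content and the lipid composition, and 100 nm vesicles scatter noticeably with only a small mismatch.

Run the same lipid concentration in four or five buffers, say 0, 40, 70, 85 and 100% D2O. Plot the square root of the background-subtracted low-q intensity against D2O fraction, reversing the sign beyond the minimum, and use the zero crossing. Check transmissions too, since H2O from stocks or a wet extruder shifts the solvent. Highly deuterated lipids can extrapolate beyond 100% D2O, in which case blend in a little ordinary lipid before drying the film.

Next I'd suspect aggregation or fusion over those three days, which amplifies any residual contrast. Bacterial mixtures rich in PE or cardiolipin are prone to this, especially with magnesium or calcium. DLS takes minutes, so do it before spending beam time. If the size or polydispersity has grown, re-extrude with about 21 passes above the lipid transition and measure that day, omitting divalent ions if you can.

If fresh vesicles give a minimum that never reaches zero, the contrast is uneven. Headgroups and chains match at different points, which normally leaves a weak, broad feature at intermediate q. Signal at lower q suggests domains or a separate, hydrogen-rich contaminant. Domains should fade on warming, while contaminants such as protein or plasticiser call for re-extraction and silica cleanup. Mass spectrometry will also give you the actual deuteration.

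A steep upturn at only the lowest q can come from bubbles or poor subtraction, so degas the buffer beforehand and measure it in an identical cell. Dialysing the vesicles and using the dialysate as the blank gives the best solvent match.

If a small, stable residual survives all this, measure vesicles alone from the same preparation and include their signal in your fit.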